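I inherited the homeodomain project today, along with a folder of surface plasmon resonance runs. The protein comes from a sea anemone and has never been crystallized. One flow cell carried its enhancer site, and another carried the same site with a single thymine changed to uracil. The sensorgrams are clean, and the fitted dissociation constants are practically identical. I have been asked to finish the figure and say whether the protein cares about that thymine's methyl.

What would the chip miss? It reports overall binding, so a complex that shifted shape and regained the lost energy could look untouched. That explanation has thin evidence behind it, but I can test for it here.

I'll put C:G and 5-methyl-C:G at that position and compare replicate Kd values. I also need end-labeled thymine, uracil and methylcytosine duplexes, about 60 base pairs long, for DNase I digestion without protein and at saturation. Uracil differences confined to bound lanes would reveal an altered complex. If methylating cytosine restores binding with normal cleavage, I'll report support for recognition.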